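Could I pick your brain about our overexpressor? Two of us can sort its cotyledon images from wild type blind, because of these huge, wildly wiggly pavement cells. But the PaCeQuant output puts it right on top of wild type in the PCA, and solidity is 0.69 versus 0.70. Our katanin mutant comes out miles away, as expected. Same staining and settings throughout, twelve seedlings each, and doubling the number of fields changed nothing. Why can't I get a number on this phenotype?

I suspect the huge cells never reach your results table. PaCeQuant can miss large, highly lobed cells, leaving the ones that resemble wild type. More fields would repeat that bias, and the katanin mutant's simpler cells wouldn't expose it. Overlay PaCeQuant's outlines on a few images you sorted correctly and see what happened to the cells you recognised.

- If they have no outline, segmentation may have failed on them, or they may touch the image border or exceed the maximum cell size. Raise that limit, check the pixel calibration, and use stitched tiles or lower magnification so they fit whole, then see whether they reappear.
- If they are in pieces, segmentation is drawing false walls, often across narrow necks. Project only the epidermal slices, or correct the outlines and rerun the feature extraction.
- If they are outlined properly, ordinary cells are probably swamping them. Compare each seedling's 90th percentile of area and 10th percentile of solidity. Look at lobe count and circularity too, since solidity can miss extra wiggles.

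For a number independent of the software, hand trace about ten cells per seedling on coded, stitched images, choosing those under fixed grid points. That samples cells by the area they cover, much as your eye does. If PaCeQuant still misses the most lobed of these, report the traced area, circularity and solidity, since its lobe counts and the PCA describe only the cells it detected.

Reanalyse all genotypes identically, with the twelve seedlings as replicates, and plot lobing against area to see whether the cells are unusually wiggly for their size or simply bigger.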